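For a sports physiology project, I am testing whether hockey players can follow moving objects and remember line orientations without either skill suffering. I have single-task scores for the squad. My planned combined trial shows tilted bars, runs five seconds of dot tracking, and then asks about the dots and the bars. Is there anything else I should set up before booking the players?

Accuracy in a combined task reflects how people divide their effort as well as how much capacity they have. Your bars must be held through a complete tracking episode, which players may prioritise. Bar memory could therefore take the entire loss, making tracking look immune even though it is reported first.

Change the timeline before booking anyone. Show the bars and target rings simultaneously for about 1.2 seconds. During motion, remove the rings and replace the bars with neutral placeholders. Then present the dot probe and test bars together, and only afterwards ask one randomly picked question. Players must maintain both until the end.

Tune each task to about 70% correct per player, and use the same displays for solo blocks. With roughly 250 answers per task and load, calculate each player's costs as logit(solo accuracy) minus logit(combined accuracy), where logit(p) = ln[p/(1−p)].

Losses on both tasks indicate interference, possibly during encoding. The evidence is modest and concerns colours, so pilot your bars and inspect players individually.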